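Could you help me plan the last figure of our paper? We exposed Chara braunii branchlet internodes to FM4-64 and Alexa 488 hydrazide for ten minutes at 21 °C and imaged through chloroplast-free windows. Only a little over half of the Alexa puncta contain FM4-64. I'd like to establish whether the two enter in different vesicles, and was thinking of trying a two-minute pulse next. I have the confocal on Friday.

I would spend Friday on cold loading. Alexa needs about ten minutes plus washing, so two minutes is unlikely to show anything useful. More importantly, the wall may deliver your dyes to the membrane at different times, making one vesicle population look like two.

Chill windowed cells in artificial fresh water for ten minutes. Then keep them on ice for 45 minutes in 2 mM Alexa plus 10 µM FM4-64. Both must be present throughout, so that they penetrate while endocytosis is paused. Wash ice-cold for ten minutes and verify that no internal puncta have formed. Warm for about 40 minutes, alongside warm-pulsed cells given an identical chase.

Scan fast enough to keep the channels aligned, and score the fraction of Alexa puncta containing FM4-64 in each cell. If it rises to nine in ten or so, your earlier mismatch probably arose from staining or detection. If it stays low, prolong loading to a plateau and check sensitivity before claiming different vesicles. Word the figure cautiously, because the wall's role has not been demonstrated.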